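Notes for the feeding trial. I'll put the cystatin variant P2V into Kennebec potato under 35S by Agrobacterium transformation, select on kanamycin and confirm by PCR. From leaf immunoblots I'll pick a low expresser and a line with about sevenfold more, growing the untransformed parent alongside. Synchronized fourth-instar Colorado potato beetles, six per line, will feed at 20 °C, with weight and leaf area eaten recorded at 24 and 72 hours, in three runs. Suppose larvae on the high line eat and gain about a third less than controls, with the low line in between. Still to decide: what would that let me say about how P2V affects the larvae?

The control never went through transformation, and regenerated potato lines can differ in leaf quality regardless of the transgene. However, the low expresser shares the tissue culture and selection, and the effect tracks P2V level. Unrelated variation would have to fall in that same order, which is possible with two lines but is the less likely explanation.

If the ranking holds across runs, I can say that P2V expression is associated with a graded reduction in larval feeding and growth, reaching about a third over three days, and is the likely cause. That fits inhibition of digestive cysteine proteases, although eating less could itself account for the smaller weight gain.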